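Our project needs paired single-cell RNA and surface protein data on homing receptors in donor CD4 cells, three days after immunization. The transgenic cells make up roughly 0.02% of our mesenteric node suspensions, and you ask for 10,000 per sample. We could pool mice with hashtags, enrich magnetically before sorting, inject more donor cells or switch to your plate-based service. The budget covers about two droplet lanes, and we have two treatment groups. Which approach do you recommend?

I recommend pooling hashtagged mice, with a gentle magnetic enrichment before sorting, and running both treatment groups in both droplet lanes. The 10,000 cells then applies to each pooled suspension, you retain mouse-level replication, and treatment is not confounded with lane.

At 0.02%, a typical 10 to 20 million mesenteric node cells contains 2,000 to 4,000 donors, of which you might collect 1,000 to 2,000.

1. Rehearse the preparation on two or three mice without sequencing, since actual recovery determines group size.
2. Plan on six to eight mice per group, each with a hashtag unique within its lane. Put half of each group in each lane.
3. Deplete B cells, CD8 cells and myeloid cells magnetically to shorten the sort. Check that the cocktail lacks CD44 and CD25 antibodies, which would remove your responders.
4. Stain each mouse separately with its hashtag, titrated barcoded antibodies and sorting antibodies, then wash well and pool. Sort on congenic markers, leaving homing receptors to the barcoded panel. Test CCR7 and CCR9 staining beforehand, and dissociate mechanically to protect epitopes.
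5. Sort live donors into a small volume in coated, low-binding tubes, aiming for 10,000 to 20,000 per lane. Expect roughly half of those loaded to yield usable singlets, or several hundred per mouse, enough to compare major states but not rare subsets.

If the pilot falls short, combine two mice per hashtag and count that as one replicate. If enrichment loses too many cells, sort directly and book more time.

Add mice before injecting more cells, since precursor frequency can alter the phenotype you are studying. With OT-II cells and i.p. ovalbumin plus poly(I:C), large transfers inflate the α4β7+ fraction on day 3. Your system may differ, so a two- to threefold larger transfer remains a fallback, provided flow cytometry shows unchanged division, α4β7 and CCR9 against your current dose. Check this in the nodes on day 3 itself, because the bias fades by day 5.

Plate-based sequencing is better if you can recover only a few hundred to a thousand cells overall. Index sorting would still give paired protein measurements, although only for your fluorescent panel.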